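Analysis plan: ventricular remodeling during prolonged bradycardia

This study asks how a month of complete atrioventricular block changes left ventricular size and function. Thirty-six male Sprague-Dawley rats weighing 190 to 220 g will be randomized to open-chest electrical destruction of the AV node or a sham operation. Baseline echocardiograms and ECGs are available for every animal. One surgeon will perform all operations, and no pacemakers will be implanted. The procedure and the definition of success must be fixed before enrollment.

Electrode choice. All lesions will be made from the surface with a blunt 0.8 mm tip. Although the node's depth invites needle insertion, an energized needle adheres to muscle and tears it during removal, which can cost about half the animals. A blunt 2 mm tip is also excluded because it usually contacts the aorta and causes lethal hemorrhage.

Procedure. Under approved anesthesia, ventilation and analgesia, the surgeon will follow these steps.

1. Round and polish a straight wire, 0.8 mm across and about 3 cm long, and fix it to the monopolar pencil with insulating tape.
2. Enter the right chest between ribs three and four. Retract the auricle with a pointed cotton swab, since forceps and sutures may slip or draw blood.
3. Locate the fat pad between the auricle and aortic root. Place the tip lightly between pad and aorta, neither piercing the muscle nor contacting the vessel.
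4. Apply coagulation current at 20 W for 5 seconds. Shams will receive identical contact without power.
5. Check for P waves independent of a slow, regular escape rhythm, repeating once if block is absent after one minute.
6. Monitor closely for two hours for bleeding and returning conduction.

Outcomes. Success will mean survival with complete block on five-minute ECGs at weeks one, two and four. The denominator will include every rat operated on for ablation, because counting only immediate block or survivors conceals losses. Ventricular dimensions, ejection fraction and nodal fibrosis on trichrome sections will be compared with shams. Ejection fraction is expected to fall.

Limits. Supporting evidence is narrow and laboratories disagree, so a local pilot will verify settings, survival and persistence. Any bleeding will prompt review of tip diameter, polish and aortic clearance. We will not claim uninterrupted block from brief recordings, or stability beyond four weeks.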